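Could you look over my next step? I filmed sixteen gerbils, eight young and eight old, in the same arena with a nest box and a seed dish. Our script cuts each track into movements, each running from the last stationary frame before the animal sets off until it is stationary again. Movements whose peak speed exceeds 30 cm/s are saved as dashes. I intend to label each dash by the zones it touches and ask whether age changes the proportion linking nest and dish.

Go ahead and label the dashes as they are. Zone labels become misleading when a bout starts and ends at the crossings of a speed threshold. The slow departure and arrival then fall outside it, and a trip between two goals can look like activity at one. Such bouts need relabeling with about a second of track added on each side.

Your script cuts from rest to rest. The 30 cm/s criterion only decides which whole movements to keep, so every dash already contains its origin and destination, and no extension is needed.

Classify each dash as nest only, dish only, both or neither, allowing open floor within the single-zone categories. Fit a multilevel multinomial model with age as the predictor and a separate intercept for each gerbil, since dashes from one animal are not independent. Compare the predicted probability of “both” between ages, and report the difference with its uncertainty interval. If you also want to distinguish homeward from outward trips, record which zone came first.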